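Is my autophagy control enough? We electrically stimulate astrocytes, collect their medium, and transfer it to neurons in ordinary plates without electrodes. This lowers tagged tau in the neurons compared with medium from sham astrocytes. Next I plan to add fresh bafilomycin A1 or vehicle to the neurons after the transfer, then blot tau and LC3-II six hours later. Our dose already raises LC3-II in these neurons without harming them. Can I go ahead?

Yes, you can. A pilot in resting cells can mislead when current is later passed through the bafilomycin-treated culture, because stimulation may wipe out the signs of the block. Your neurons never receive current, and you add the drug after the medium has left the electrodes, so no extra electrical control is needed. Compare the two media with and without bafilomycin, reading LC3-II as planned. If the drug prevents the tau loss, that supports lysosomal degradation, consistent with autophagy. Undiminished loss alongside the usual LC3-II buildup argues against it.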